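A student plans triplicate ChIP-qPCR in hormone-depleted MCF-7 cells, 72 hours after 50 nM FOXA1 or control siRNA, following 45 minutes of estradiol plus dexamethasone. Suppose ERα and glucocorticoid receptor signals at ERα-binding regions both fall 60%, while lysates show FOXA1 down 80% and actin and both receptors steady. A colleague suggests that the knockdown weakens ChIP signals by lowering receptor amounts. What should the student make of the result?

The student should conclude that FOXA1 is needed for full occupancy of these regions by both ERα and the glucocorticoid receptor under combined hormone treatment. The result points to reduced recruitment or retention on chromatin.

The colleague's suggestion is reasonable in principle, since FOXA1 can support ERα expression and 72 hours is long enough for protein levels to change. For it to explain the result, however, both receptors would have to fall substantially. If ChIP signal roughly tracked abundance, a 60% loss would require each to drop to about 40% of its control level, and further still if the sites were near saturation. A change that large would be evident on a blot. Here both receptors are steady, as is the actin loading control, while the same lysates readily reveal an 80% loss of FOXA1. A small change that escaped detection would not account for the effect, so receptor loss can be set aside.

The finding also fits FOXA1's role as a pioneer factor that keeps enhancers accessible to steroid receptors. The remaining 40% of the signal could reflect residual FOXA1, binding that does not need it, or assay background. Both groups received the same hormones for the same time, so stimulation does not explain the difference.

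The student can report that FOXA1 depletion lowers occupancy of both receptors at the tested regions by about 60% without lowering their abundance, showing the triplicate ChIP data beside the blots.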